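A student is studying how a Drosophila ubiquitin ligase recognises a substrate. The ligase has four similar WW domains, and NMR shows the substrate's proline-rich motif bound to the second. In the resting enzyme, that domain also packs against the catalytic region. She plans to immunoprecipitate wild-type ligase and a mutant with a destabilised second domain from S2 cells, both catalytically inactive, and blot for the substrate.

Which construct should recover more substrate?

Favour the mutant, provided wild-type is mostly closed and its masked WW domains also recognise the motif.

How could damaging a proven site increase binding?

Below saturation, each site contributes roughly its accessible fraction divided by its dissociation constant. Loosening the closed enzyme can enlarge three contributions enough to outweigh losing one.

When would that prediction fail?

A unique site should give a loss, and an already open ligase should give unchanged or reduced binding. Evidence for gains is limited, so test the domains separately.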